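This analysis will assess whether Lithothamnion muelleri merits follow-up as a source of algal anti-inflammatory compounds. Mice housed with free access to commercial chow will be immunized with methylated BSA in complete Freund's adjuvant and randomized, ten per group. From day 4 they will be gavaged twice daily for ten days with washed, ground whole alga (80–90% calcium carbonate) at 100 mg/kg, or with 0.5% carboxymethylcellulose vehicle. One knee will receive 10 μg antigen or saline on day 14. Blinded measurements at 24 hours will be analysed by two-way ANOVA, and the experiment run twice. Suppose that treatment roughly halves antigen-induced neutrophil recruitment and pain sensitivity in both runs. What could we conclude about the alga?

Your readouts report how many neutrophils enter the knee and how readily the mouse withdraws, and neither identifies what in the powder is responsible. Since most of it is calcium carbonate, it is fair to ask whether an alga with no active organic compounds would give the same result.

The quantities argue against that. A 25 g mouse receives about 5 mg of powder daily, containing roughly 1.7 mg of calcium. Ordinary chow at around 1% calcium already supplies roughly 30–40 mg a day, so you are adding about 5% to a regulated nutrient, comparable to normal variation in feeding. Each bolus might briefly buffer the stomach, but that is an implausible way to halve joint inflammation. With only carbonate present, I would expect the treated mice to resemble the vehicle group. The remaining 10–20% could supply up to roughly 20–40 mg/kg daily, a credible dose for active constituents.

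Sedation or malaise could also blunt withdrawal, but these should tend to shift the saline-challenged treated mice too, and sedation would not readily explain the lower neutrophil count. The timing matters more for interpretation. Dosing overlaps the development of immunity to mBSA, so the alga could weaken sensitization as well as act on the joint's response. Either would be worth pursuing, although they imply different uses.

You could conclude that oral whole alga, given before challenge, reproducibly reduces antigen-induced neutrophil recruitment and pain sensitivity in this model, and that it merits follow-up as a source of active compounds. The calcium carbonate is unlikely to explain the effect. You would not yet have identified a compound or shown treatment of established arthritis. I would next test a decalcified or polysaccharide-rich fraction, with matched carbonate as an inexpensive confirmation, and measure anti-mBSA responses to locate the stage affected.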